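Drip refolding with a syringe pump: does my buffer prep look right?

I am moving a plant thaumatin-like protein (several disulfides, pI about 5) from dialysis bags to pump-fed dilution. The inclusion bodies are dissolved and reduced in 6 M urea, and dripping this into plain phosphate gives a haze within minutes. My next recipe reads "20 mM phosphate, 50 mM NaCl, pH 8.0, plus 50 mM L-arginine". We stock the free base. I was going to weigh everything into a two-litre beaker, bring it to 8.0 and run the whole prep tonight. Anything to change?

Change when you set the pH. Bring the phosphate and salt to 8.0 first, then stir in 8.71 g/L arginine free base and add no acid afterwards. Expect roughly pH 10–10.5, and note the reading once chilled. That alkalinity may be part of the protection, plausibly because the chains repel each other more and reshuffle disulfides faster. Adjusting last could cancel it, whether the urea falls by pump or by dialysis.

Spend tonight on three small beakers: one untitrated, one taken to pH 9 with HCl and one taken to pH 8. Use the same feed rate and stay at or below 0.5 mg/mL protein. Tomorrow, read turbidity at 340 nm, spin, and assay the supernatants at a single pH. Scale up whichever returns the most total activity, since a clear solution can hold misfolded protein.

Evidence for the pH effect is thin, and plenty of proteins fold well with arginine at 8, so let the beakers decide. Your pI is comfortably far from 10, but skip this if the protein is alkali-sensitive. Use fresh urea and keep the alkaline stage cold and short.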